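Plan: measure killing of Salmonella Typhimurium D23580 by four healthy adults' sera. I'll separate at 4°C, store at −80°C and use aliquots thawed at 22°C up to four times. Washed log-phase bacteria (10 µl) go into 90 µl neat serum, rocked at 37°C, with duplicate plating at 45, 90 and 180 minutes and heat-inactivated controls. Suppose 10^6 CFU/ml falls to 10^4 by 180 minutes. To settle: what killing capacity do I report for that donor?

The assay measures antibody-dependent complement killing. Antibody binds the bacterial surface, complement is activated, and membrane attack complexes kill the cells, so fewer colonies grow. Heating at 56°C for 30 minutes destroys this activity, and counts in those controls should hold steady or rise.

Complement is labile, so could a fourth thaw make the donor look weaker than they are? It would have to remove enough activity for complement to become limiting. Serum separated cold, held at −80°C and thawed briefly at 22°C generally loses little over a few cycles. The reaction is also 90% serum, which leaves complement in reserve, and any modest loss should be small beside ordinary plate-count variation on a log scale. The planned handling is adequate, with aliquots kept on ice once thawed and refrozen promptly.

For the calculation, average the duplicate plates, correct for dilution, and compare with the starting concentration in the reaction. The change is log10(10^4/10^6) = −2, which corresponds to 1% survival. Use the starting count as the denominator, because growth in the heat-inactivated control would inflate the apparent kill. Show that control alongside, with the 45- and 90-minute counts to describe the time course.

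Report for this donor a 2 log10 reduction in viable D23580, or 99% killing, after 180 minutes at 37°C in 90% serum, from a starting concentration of 10^6 CFU/ml.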